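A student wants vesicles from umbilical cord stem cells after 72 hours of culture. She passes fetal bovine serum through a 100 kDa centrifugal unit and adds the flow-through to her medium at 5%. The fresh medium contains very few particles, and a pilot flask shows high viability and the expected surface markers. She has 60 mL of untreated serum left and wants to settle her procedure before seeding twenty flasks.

**1. Does the pilot show that her medium is suitable?**

It does not. The membrane withholds most serum protein and much growth factor activity, which can slow division and weaken immunomodulation without changing viability or markers. Raising the serum to 10% is not a dependable remedy.

**2. How should she treat the remaining serum?**

She should add 15 mL of sterile 50% w/v polyethylene glycol (PEG) 6000, giving 10%. After a night at 4°C and 30 minutes at 1,500 × g, she should sterile-filter the supernatant and supplement her medium with it at 5%. She can expect similar particle removal with around fourfold more protein remaining.

**3. What must she verify before scaling up?**

Above all, she must count cells over 72 hours against 4% untreated serum, which matches the dilution, because support for the recipe rests on one stem cell type. She should also subtract an identically processed cell-free blank from her particle counts. Up to 0.5% PEG remains in the medium, so functional assays need a PEG-only control alongside that blank.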